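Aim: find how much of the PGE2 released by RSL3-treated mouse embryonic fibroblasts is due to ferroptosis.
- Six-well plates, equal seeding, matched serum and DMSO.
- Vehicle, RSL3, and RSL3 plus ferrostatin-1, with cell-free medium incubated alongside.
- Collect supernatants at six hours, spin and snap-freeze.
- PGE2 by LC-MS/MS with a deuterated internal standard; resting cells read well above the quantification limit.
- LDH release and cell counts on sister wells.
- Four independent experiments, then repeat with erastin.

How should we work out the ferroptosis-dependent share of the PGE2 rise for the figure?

The obvious calculation divides the PGE2 removed by ferrostatin-1 by the rise from vehicle to RSL3. That treats everything ferrostatin removes as part of the induced rise. Is that justified when resting cells already release readily measurable PGE2?

Cyclooxygenases need peroxide for activation and work through radical chemistry, so a radical-trapping antioxidant could lower ordinary PGE2 production in cells that are not dying. Suppose, for illustration, that vehicle reads 10, RSL3 reads 20 and the combination reads 12. The apparent share is 80%. If ferrostatin alone reads 4, however, RSL3 still adds 8 in its presence, and only 20% of the rise has gone. The three planned groups cannot distinguish these cases.

Do the other controls help? Cell-free medium accounts for PGE2 from serum, and the deuterated standard corrects recovery and ion suppression. LDH and counts show whether death occurred and was prevented. None measures ferrostatin's effect on resting output, and repeating with erastin would carry over the same gap. A ferrostatin-only well closes it and fits on the existing plate.

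How should cell loss enter? Dividing by survivors at six hours would inflate the RSL3 value, because cells that died also contributed. With equal seeding and a short exposure, medium-subtracted amounts per well are the better basis.

Even the corrected difference has a limited meaning. Ferrostatin blocks lipid peroxidation together with the death it causes, so the result describes dependence on that process without showing that cell rupture itself released the PGE2.

Add ferrostatin alone, with matched DMSO, to every experiment, including the erastin series. Within each, divide the rise from ferrostatin alone to the combination by the rise from vehicle to inducer, and subtract that ratio from one. Plot all four groups and report the mean and interval as the ferrostatin-sensitive share. If ferrostatin leaves baseline unchanged, read that as the ferroptosis-associated share; if it lowers baseline substantially, present it as a likely upper estimate, since general suppression of synthesis could shrink the rise too.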